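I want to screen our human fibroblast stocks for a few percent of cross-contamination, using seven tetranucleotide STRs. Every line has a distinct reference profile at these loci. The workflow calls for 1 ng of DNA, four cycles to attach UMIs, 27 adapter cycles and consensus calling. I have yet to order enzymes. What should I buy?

Seven loci might seem too few, but they already distinguish all your lines. More delicate is seeking a rare signal that copying can itself create. Errors made at the outset can spread through a labelled family, and a product sold as accurate may be accurate only against some other error.

For you, slippage during barcoding yields alleles one repeat short. Shopping by advertised fidelity, which concerns substitutions, could raise that background enough to hide an intruder or condemn a clean stock.

Buy Phusion Hot Start II as your first barcoding candidate, at 0.1 U per 10 µL. Platinum SuperFi II also proofreads and has a DNA-binding domain, yet can give double the stutter, and the reason is unknown. That ratio persists through consensus. Since the evidence is limited, measure stutter at each locus on known single-source DNA, varying only the barcoding enzyme and its buffer. Settle the adapter enzyme afterwards, because it can have less influence even on uncorrected reads.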